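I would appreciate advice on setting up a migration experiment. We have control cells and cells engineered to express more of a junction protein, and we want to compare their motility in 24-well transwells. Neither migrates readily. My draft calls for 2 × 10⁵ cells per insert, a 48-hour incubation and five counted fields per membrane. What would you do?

Cut the seeding to about 2 × 10⁴ and fix early, even though your cells are sluggish. Packed together for days, the more adhesive cells can tether each other on top, turning a gain in motility into an apparent loss. Try both lines at 4, 8 and 16 hours, within one doubling time, and choose the first with countable migrants and mostly single cells above. Count whole membranes. Dense assays do not always mislead, so keep your original density alongside at matching times. If the engineered-to-control ratios diverge, show each, relying on the sparse one for individual motility.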